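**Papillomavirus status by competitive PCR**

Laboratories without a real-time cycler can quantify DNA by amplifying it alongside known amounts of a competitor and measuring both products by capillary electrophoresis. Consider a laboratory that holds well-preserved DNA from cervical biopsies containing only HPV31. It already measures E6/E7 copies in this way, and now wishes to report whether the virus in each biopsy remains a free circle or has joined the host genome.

Cover the entire E1–L1 stretch, late genes included, with five adjoining amplicons of 1–2 kb. Whatever the detector, a product declines only when its template is interrupted, so short E1 or E2 targets overlook breaks elsewhere.

Quantify each segment against its own competitor, then divide by the copy number of an E6/E7 product of comparable length. Depletion of any one segment suggests integration, so use the lowest ratio. An average would dilute the loss.

Performance with this readout is not established. Set the threshold below the scatter of repeatedly measured intact controls.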